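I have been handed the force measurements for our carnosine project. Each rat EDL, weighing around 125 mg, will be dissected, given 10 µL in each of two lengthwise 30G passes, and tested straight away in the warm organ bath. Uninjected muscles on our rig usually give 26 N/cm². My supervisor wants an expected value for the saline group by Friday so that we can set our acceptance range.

I should predict 0.7 × 26, or about 18 N/cm². The needle's width would suggest losing a few percent, but two such passes cost roughly 30% even without fluid, and this much saline adds nothing detectable. A range centered near 26 would therefore reject properly injected muscles.

That factor rests on little evidence, so I will check it with untreated, needle-only and saline muscles, handled for equal times. I will test at 100–200 Hz because twitches can hide the damage. Then I will use our own ratio and judge carnosine against saline.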